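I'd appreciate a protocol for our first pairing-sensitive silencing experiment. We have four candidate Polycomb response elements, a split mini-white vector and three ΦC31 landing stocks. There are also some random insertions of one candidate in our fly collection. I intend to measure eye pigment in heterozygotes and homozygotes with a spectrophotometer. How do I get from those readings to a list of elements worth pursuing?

The most important addition is an empty reporter at each of your three sites. At some sites, this reporter gives homozygotes several times to roughly ten times as much pigment as heterozygotes with no element present. If you expect a doubling, or accept only paler homozygotes, you can throw out active elements.

1. Integrate the empty vector and each candidate into all three stocks. Sites differ, so never borrow one site's control for another.

2. Raise heterozygotes and homozygotes of every line under the same conditions, and collect five-day-old adults of one sex.

3. Prepare replicate extracts with a fixed number of heads, between 30 and 50. Read the pigment and subtract background.

4. Inspect the controls. Wherever homozygotes consistently have clearly more than twice the pigment, doubling is the wrong baseline.

5. Calculate heterozygote pigment divided by homozygote pigment for every line. Divide each candidate's ratio by the empty vector's ratio at the same site. If a control rose tenfold and a candidate twofold, this would be 0.5 divided by 0.1, giving 5.

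6. Read scores near 1 as little or no pairing-sensitive silencing, and higher scores as evidence of it. Strictly, a high score shows a larger fold loss of pigment in homozygotes. If pigment rises nonlinearly with expression, repression unrelated to pairing could produce that too, so avoid claiming proof of pairing, particularly when homozygotes remain darker.

7. Report the four pigment values with every score, because a shift in heterozygotes changes it as well.

8. Leave the random insertions unscored, as they lack same-site controls. Give their pigment values and treat any paler homozygotes as qualitative evidence.

An element may score near 1 in one location and high in another, so complete all three sites and pursue those with reproducibly raised scores at any of them.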